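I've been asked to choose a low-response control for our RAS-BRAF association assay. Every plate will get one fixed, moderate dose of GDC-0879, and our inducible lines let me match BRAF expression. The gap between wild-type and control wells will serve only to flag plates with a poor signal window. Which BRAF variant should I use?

Unequal expression is the obvious worry, but I can set that through induction.

The customary choice is the dimer-interface mutant R509H, which means trusting a change aimed at one function. Such changes often damage a second, and the first then gets too much credit. This one also weakens binding of type I inhibitors such as GDC-0879, about four- to sevenfold, so its poor response can't establish a need for dimers.

To be misled, though, I would have to be explaining why the signal is low. My wells only mark the bottom of a window. Fewer dimers, less bound drug or any mixture of the two will serve, and a binding measurement wouldn't change which plates pass. I'll use R509H beside wild type at the standard dose.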